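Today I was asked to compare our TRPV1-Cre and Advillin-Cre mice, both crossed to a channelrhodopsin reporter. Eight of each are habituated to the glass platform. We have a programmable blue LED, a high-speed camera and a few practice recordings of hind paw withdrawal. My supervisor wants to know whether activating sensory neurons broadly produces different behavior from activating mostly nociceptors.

Most people would run square pulses at increasing intensities and compare average latencies. That could understate the difference, since sudden light synchronizes afferents in both lines. Slowly rising light can expose one line as steady and another as erratic. Inhibition by touch fibers might explain this, but that is untested. I therefore need both waveforms.

1. I will mount the LED and fix the spot size, because a handheld beam wavers.
2. I will find each mouse's 50% threshold with 100 ms pulses, five at each of five intensities, starting well below 0.5 mW/mm² for a 5 mm spot. Three pulses at each of several higher levels follow.
3. I will program I(t) = Imax × t/T with T = 15 s, piloting Imax so the faster line withdraws around 1–2 s. Everyone gets the same ramp, recorded throughout and switched off at withdrawal.
4. Each mouse gets at least seven ramps, counterbalanced with pulses. I will wait at least two minutes between trials while filming licking and guarding. The spacing and pilot target are only starting points.
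5. I will plot cumulative latencies by waveform, marking individuals. Nonresponses get counted and censored at the cutoff, preserving the slow tail.
6. The central comparison uses each mouse's median ramp latency and coefficient of variation (SD/mean), with mice as replicates. For pulses, I will split the histogram at its trough, roughly 75 ms, and report each cluster's proportion and latency.
7. I will verify illumination during late responses, look for drift across trials, and run full ramps on opsin-negative mice to exclude heating.

Later withdrawal need not mean less pain, so I must read it alongside licking. Support for this approach is thin, desensitization complicates it, and our lines may not separate. Viewing the two waveforms side by side will tell me.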